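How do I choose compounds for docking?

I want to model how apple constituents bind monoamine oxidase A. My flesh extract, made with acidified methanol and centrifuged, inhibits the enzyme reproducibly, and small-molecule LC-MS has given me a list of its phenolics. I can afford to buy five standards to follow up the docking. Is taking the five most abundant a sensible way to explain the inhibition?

Find out which fraction carries the activity before buying anything. Your LC-MS list omits a candidate, because thaumatin-like protein stays in clarified apple extracts, and its isolated fraction inhibits monoamine oxidase A at roughly low micromolar concentrations. You could end up asking five small molecules to explain inhibition that they only partly cause.

Put the equivalent of 20–35 mg of flesh on a reducing 15% SDS gel. A strong Coomassie band at about 33 kDa is the sign to look for, and protein mass spectrometry can confirm its identity.

Then use Superdex 75 in 20 mM Tris-HCl, pH 7.8, plus 100 mM NaCl. Keep the protein peak around 0.6 column volumes and the delayed phenolic peaks around 0.9 and 1.3. Recover the stragglers with 1 mL of 1 M NaOH, neutralising fast because alkali damages them.

Check that the phenolic pools have lost the band, requantify them, and assay everything, including the starting extract, with appropriate buffer blanks. Pick docking candidates from LC-MS of the active pools. Examine the protein fraction for bound phenolics too, since their contribution remains unresolved.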